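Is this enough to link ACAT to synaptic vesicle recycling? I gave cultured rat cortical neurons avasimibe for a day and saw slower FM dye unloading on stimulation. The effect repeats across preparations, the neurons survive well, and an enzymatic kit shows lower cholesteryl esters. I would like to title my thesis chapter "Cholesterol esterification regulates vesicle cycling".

Not yet, because avasimibe can also suppress glucosylceramide synthase (GCS), which your kit would miss. That could explain your whole phenotype. The evidence is thin and comes from activated human T cells, so check your neurons at your own dose and timing.

The most informative experiment is dye unloading with vehicle, avasimibe, pactimibe and eliglustat side by side. Pactimibe inhibits ACAT and should be used at a non-toxic dose giving similar ester loss. Eliglustat selectively inhibits GCS. Slowing with eliglustat but not pactimibe points to GCS. The reverse points to ACAT, provided pactimibe leaves sphingolipids alone. Slowing with both may mean both matter. Don't substitute D-PDMP for eliglustat, since its own side effects make a match ambiguous.

Alongside esters and free cholesterol, measure plasma membrane hexosylceramide (HexCer) and ceramide (Cer). For each preparation, calculate (HexCer/Cer with drug) ÷ (HexCer/Cer with vehicle). Results repeatedly under one suggest reduced GCS activity. Galactosylceramide from any oligodendrocytes also counts as HexCer, so confirm by assaying NBD-C6-ceramide glucosylation in lysates.

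For now, put "avasimibe" in the title and discuss GCS as an alternative.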